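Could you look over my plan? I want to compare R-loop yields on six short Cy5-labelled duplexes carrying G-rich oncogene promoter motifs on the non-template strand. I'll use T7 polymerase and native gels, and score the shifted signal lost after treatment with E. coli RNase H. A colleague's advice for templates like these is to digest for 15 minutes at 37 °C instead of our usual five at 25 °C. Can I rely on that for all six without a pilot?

No, run the pilot, although the advice is sensible. On short T7-transcribed duplexes, mild digestion leaves behind some of the R-loop band that contains a DNA G-quadruplex, and shorter thymine loops leave more. Subtraction could therefore misrank your promoters. The warmer treatment can clear c-MYC R-loops entirely, but findings vary from lab to lab, so confirm it with your enzyme and all six templates.

1. Locate the two R-loop bands. Neither forms when 1 mM ITP plus 4 mM GMP replaces GTP, whereas 1 mM 7-deaza-GTP plus 4 mM GMP suppresses just the upper one.
2. Prepare quadruplex-only markers by cooling untranscribed DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. Disregard anything that matches them or persists with ITP.
3. Digest separate aliquots under both conditions, using 2.5 U per 20 µL, beside no-enzyme samples.

If the warm digest removes both bands on every template, adopt it and subtract as planned. Otherwise, report their sum as a percentage of all Cy5 signal in each undigested lane.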